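This method is for measuring cytoplasmic asymmetry, such as the MEX-5 gradient, in live C. elegans zygotes with weakened polarity. The usual approach is to mount young zygotes on agarose and let them develop under the coverslip, which compresses them. In the phosphorylation-site mutant par-1(T983A), compressed embryos can give variable results. Do not assume that the error has a particular size or direction, or that mounting wild type identically cancels it.

One possibility is that pressure disturbs polarization while it is under way. However, embryos mounted early also leave the uterus early, so dissection, buffer exposure or imaging stress could be responsible instead.

To check your setup, mount mutant and wild-type zygotes either before or during pronuclear migration, both on ordinary pads and with spacers thicker than the embryo. Compare the mean and spread of their gradients at pronuclear meeting. A shift or extra scatter confined to pads points to pressure, whereas one in early embryos on both mounts points to handling or time outside the mother.

The first fix to try is to let embryos polarize in the uterus, which avoids both early pressure and early handling. One way is to dissect adults in M9, mount on 2% agarose pads and image at 20°C. Stage each zygote in transmitted light as soon as the coverslip goes on. Accept it only if the maternal pronucleus is already migrating toward the paternal one, or if it is older but has not passed your measurement stage. Two visible pronuclei are not enough. Reject younger or uncertain embryos rather than letting them mature on the slide, and apply the rule to every genotype before viewing fluorescence.

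Measure all embryos at one stage, such as pronuclear meeting. Even with late mounting, par-1(T983A) gradients are shallower than wild type and weaken further during mitosis, so do not pool stages.

The concern applies most directly to par-1(T983A) on agarose pads. For other weak alleles or partial RNAi, mount late as a cheap precaution, but run the check first if that would cost you scarce embryos or stages you need.

Ordinary early mounting is appropriate wherever the check shows that mounting makes no difference. If pads affect even late embryos, or you must film polarity establishment in a sensitive strain, try spacers. Otherwise, default to running the check for par-1(T983A) and, if early embryos differ, mounting every genotype at pronuclear migration or later.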